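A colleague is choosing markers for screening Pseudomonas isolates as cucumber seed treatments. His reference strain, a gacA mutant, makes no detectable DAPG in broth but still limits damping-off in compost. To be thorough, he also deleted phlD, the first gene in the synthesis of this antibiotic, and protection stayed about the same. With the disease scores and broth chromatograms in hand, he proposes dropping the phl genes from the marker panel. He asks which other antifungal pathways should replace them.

Rewriting the panel now could discard the very pathway that protects the seedlings. PhlD makes phloroglucinol, which PhlABC converts to DAPG. His double mutant retains phlABC, so it may finish DAPG from phloroglucinol supplied by roots, compost or other microbes. Losing gacA does not exclude this, because a regulator's loss can silence one step while leaving enough activity in others. Broth without the precursor would show nothing, and more replicates would repeat the same ambiguity.

He should settle this before choosing markers.

1. Map the pathway and mark stable intermediates that could enter the cell, here chiefly phloroglucinol.
2. Make an in-frame phlA deletion in the same gacA background. Compare its protection with that of the gacA parent and the gacA phlD mutant in the actual compost. This comparison matters most.
3. Grow all three with and without phloroglucinol, measuring both inhibition and DAPG by HPLC. Start at 50 µg/mL in agar, confirm that this dose is not itself inhibitory, and include solvent and phloroglucinol-only controls.
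4. Read the tests together. If only the phlA deletion weakens protection, and feeding restores DAPG in the other two strains alone, DAPG is probably being made from outside precursor. If both deletions weaken protection, internal synthesis is likely. If neither does, DAPG is probably dispensable in this compost.
5. Complement phlA, compare root colonization, and assay the compost for phloroglucinol and DAPG. Any cross-feeding test needs a donor that cannot make DAPG.

If phlA matters, he should keep the pathway on the panel and include the downstream genes. If neither deletion matters, looking elsewhere is reasonable. Evidence for this bypass in soil is narrow and rests on inference from mutants, so he must test it in his own system. For now, he can say that phlD is dispensable and DAPG's role is unresolved.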